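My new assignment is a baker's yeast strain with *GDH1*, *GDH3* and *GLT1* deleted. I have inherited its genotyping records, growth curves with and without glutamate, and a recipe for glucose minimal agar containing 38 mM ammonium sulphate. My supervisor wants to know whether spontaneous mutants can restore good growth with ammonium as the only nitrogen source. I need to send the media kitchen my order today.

Whatever takes over will probably use ammonium badly at first, so our normal recipe could hide the very mutants I want. I will order glutamate-free plates at 38, 75, 134 and 190 mM ammonium sulphate, check wild-type tolerance, and watch about 10⁷ washed cells per plate for eight days or longer. I cannot assume a bacterial precedent holds in yeast, but the series will tell me. If nothing outgrows the background, I will try more ammonium, where tolerated, before more cells. Any negative conclusion covers only those levels.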